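When you test whether purified proteins stimulate actin assembly under cell-like conditions, raising only the salt in a room-temperature assay can give a misleading negative. In pyrene-actin assays at 20 °C and pH 7.8, nucleation by activated talin and vinculin mutants is strong in 25 mM KCl and gone by 75 mM. Yet the pair strongly stimulates polymerization in 100 mM KCl at 37 °C and pH 7.0. The salt series alone would wrongly suggest that it cannot work at that salt level.

Salt may suppress nucleation by screening electrostatic contacts among talin, vinculin and actin, or by affecting actin itself. Why stimulation returns is unknown, as is whether it takes warmth, lower pH or both.

Setting temperature, pH and salt together is a workable approach either way. One buffer that works at 37 °C is 5 mM Tris at pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Adjust the pH at the working temperature, because the pH of Tris falls as it warms.

Also run an activity control in 25 mM KCl at 20 °C and pH 7.8. Within each condition, compare maximum polymerization rates for actin alone, with each protein and with both. Actin alone polymerizes faster in the cell-like condition, so it needs its own baseline there.

If both conditions are negative, check the preparation and its activation first. Use talin that has its autoinhibition released and at least one vinculin-binding site exposed, and vinculin with both head-tail contacts disrupted. Even in low salt, nucleation is much weaker without the exposed site, and it fails with wild-type vinculin or with talin that remains autoinhibited.

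Filament counts confirm that the pair nucleates in low salt. The warm result is a bulk signal, which could also reflect elongation or fragmentation, so count filaments by TIRF microscopy before calling it nucleation. Measure barbed-end capping separately, because it persists in 100 mM KCl. Before claiming cellular relevance, repeat with profilin, which very strongly reduces the stimulation without abolishing it.

Recovery isn't established above 100 mM KCl, for force-activated wild-type proteins or for other actin regulators, so check your own system. If activity survives added salt, this pitfall doesn't apply. If it vanishes, retest at that same salt level at 37 °C and pH 7.0. Work in that condition if activity returns, and otherwise report that you detected it only in low salt.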